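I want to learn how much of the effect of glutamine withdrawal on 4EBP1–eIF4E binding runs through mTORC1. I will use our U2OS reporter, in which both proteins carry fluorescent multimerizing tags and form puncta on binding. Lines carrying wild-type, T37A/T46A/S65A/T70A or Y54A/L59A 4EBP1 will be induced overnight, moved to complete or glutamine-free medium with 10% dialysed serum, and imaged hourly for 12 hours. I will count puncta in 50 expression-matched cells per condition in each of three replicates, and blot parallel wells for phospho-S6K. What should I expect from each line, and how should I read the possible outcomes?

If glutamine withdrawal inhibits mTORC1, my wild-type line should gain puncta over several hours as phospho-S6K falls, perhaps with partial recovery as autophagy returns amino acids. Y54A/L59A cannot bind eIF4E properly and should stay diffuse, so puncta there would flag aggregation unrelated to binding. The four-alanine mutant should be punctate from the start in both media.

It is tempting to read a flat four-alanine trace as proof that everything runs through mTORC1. It would be just as tempting to call any rise independent of mTORC1. Both readings depend on whether removing four sites really disconnects the protein from the kinase. 4EBP1 has other serines and threonines, although that alone cannot tell me whether they matter. It took experimental data, so far sparse, to suggest that the four-alanine version can still gain puncta when mTORC1 is inhibited, possibly through additional sites. Labs differ on this, so I need to check my own line.

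I'll add 50 nM Torin1 and vehicle arms for all three lines in both media over the 12 hours. If fed four-alanine cells gain puncta with Torin1, that line is neither an upper reference nor a measure of the independent share. If they stay flat, they may simply be saturated. A wild-type rise that follows falling phospho-S6K and adds nothing to Torin1 will be consistent with mTORC1 mediation, though a ceiling could hide another route. An extra rise on top of full inhibition would suggest one. I won't report a percentage.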